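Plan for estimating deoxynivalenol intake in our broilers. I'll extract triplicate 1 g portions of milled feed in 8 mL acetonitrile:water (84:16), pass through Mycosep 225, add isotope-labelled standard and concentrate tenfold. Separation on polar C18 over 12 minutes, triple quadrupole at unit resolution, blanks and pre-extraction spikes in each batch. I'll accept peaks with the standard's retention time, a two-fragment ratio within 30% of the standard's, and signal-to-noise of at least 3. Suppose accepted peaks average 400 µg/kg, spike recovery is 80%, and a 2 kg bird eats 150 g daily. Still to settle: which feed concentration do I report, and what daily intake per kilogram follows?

Let's follow the toxin through. At a measured 400 µg/kg, we have 400 ng from each gram in 8 mL, or 50 ng/mL, rising to about 500 ng/mL after concentration. A triple quadrupole typically quantifies roughly 1–10 ng/mL, so we are far above the signal-to-noise cutoff and simply need calibration covering that level.

Could something else in feed be making the peak? At unit resolution that is possible, but it would have to survive cleanup, co-elute, share the precursor and give both fragments in about the right ratio. To shift our answer by 20%, it would need a signal equivalent to roughly 100 ng/mL. Such interference matters near the detection limit, but is unlikely at this level, which is quite ordinary for deoxynivalenol in cereal feed.

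Next we ask whether correcting for recovery would count the same loss twice. The labelled standard goes in after extraction and Mycosep cleanup, so it compensates for evaporation losses and ion suppression, but cannot see anything lost earlier. Our pre-extraction spike, measured against that standard with native toxin subtracted, captures those earlier losses. The missing 20% therefore still needs correcting, once.

So we report 400 ÷ 0.80 = 500 µg/kg feed, labelled as recovery-corrected, with the measured 400 µg/kg and 80% recovery alongside. A bird eating 0.150 kg takes in 75 µg daily, and dividing by 2 kg gives us 37.5 µg per kg body weight per day.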